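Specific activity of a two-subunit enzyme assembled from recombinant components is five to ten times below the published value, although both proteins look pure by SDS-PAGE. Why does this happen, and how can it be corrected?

Most likely only a fraction of the protein is in active complex, since SDS-PAGE says nothing about assembly or folding. First confirm that your substrate concentrations, temperature, pH and unit definition match the paper's, and check protein concentration by A280. Then consider these causes, in order:

- The complex may dissociate at assay dilution. Hold the catalytic subunit constant and titrate its partner to a 10- to 20-fold excess. If activity climbs, use excess partner and preassemble at micromolar concentrations.
- One subunit may be misfolded or aggregated. Look for material in the void volume on size exclusion, and assay the complex peak. Coexpression at 16 to 20 °C is usually the best remedy.
- A cofactor or modification may be missing, especially if the published enzyme came from native tissue. Add back the relevant metal or coenzyme, or change expression host.
- A tag may interfere, or cysteines may have oxidized. Cleave the tag and try a fresh preparation with 1 mM DTT or TCEP.

Do the titration first, because it takes an afternoon. Reaching the published value points to weak association or partly inactive partner, whereas a low plateau points to the catalytic subunit or a missing cofactor. Include 0.1 mg/mL BSA in dilutions to limit losses on plastic. If nothing helps, request some of the authors' enzyme to assay alongside yours.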